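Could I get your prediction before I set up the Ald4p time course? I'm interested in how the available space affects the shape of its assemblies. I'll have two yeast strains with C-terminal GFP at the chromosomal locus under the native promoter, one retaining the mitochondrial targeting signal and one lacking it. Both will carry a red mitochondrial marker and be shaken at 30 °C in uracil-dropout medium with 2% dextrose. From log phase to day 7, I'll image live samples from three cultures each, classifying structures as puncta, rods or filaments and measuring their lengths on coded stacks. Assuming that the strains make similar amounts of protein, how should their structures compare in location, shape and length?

I start with the truncation and tag, which might send Ald4p into inclusion bodies. However, the targeting sequence is normally cleaved anyway, expression is native, and Ald4p naturally forms ordered polymers. Misfolding would have to capture much of the protein to change my prediction, and should give rounded clumps, so I think it unlikely to dominate. GFP can encourage self-association, but both strains carry it. Shrinkage after refeeding would support reversible assembly.

Next I consider the medium. Dextrose initially represses ALD4, while its exhaustion raises expression and eventually lowers cytosolic pH, which could favour assembly independently of space. That limits the explanation more than the prediction. Washing or prolonged time under a coverslip could also shift metabolism, so I would image promptly in spent medium. The red marker should be harmless at modest expression.

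I expect targeted Ald4p to form puncta and short rods within mitochondria, and untargeted Ald4p to form longer cytoplasmic rods and filaments, separate from the red marker and sometimes spanning much of the cell (roughly several micrometres). The contrast should be clearest after glucose runs out, as mitochondria fragment. That would fit confinement limiting length, although compartment chemistry could contribute.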